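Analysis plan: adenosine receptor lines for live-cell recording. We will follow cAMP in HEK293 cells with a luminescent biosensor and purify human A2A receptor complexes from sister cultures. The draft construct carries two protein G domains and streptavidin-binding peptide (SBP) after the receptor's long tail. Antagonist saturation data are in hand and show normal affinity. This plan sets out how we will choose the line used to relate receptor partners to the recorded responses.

We will rebuild the construct in the order protein G domains, TEV site, SBP and full-length receptor, keeping the native stop codon. The short N-terminus accepts this cassette despite lacking a signal peptide. On the tail, the cassette can be expected to cost roughly twentyfold in agonist potency while sparing antagonist affinity. The probable cause, poorer Gs coupling, is inferred. Changing the cAMP detector will not repair the receptor, although the measured shift may differ.

About three clones of each design will be compared with untagged controls at similar Bmax, because spare receptors can mask weak coupling. Biosensor expression will also be matched.

We will record full CGS21680 concentration-response curves at a fixed time, within the sensor's working range. A single saturating dose could make all lines look alike. For each clone, we will calculate EC50(tagged)/EC50(untagged). A line qualifies if the ratio is near one, within variation between clones, and its maximum response is comparable.

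We will also measure surface expression, since purified complexes will include immature receptor from the endoplasmic reticulum.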